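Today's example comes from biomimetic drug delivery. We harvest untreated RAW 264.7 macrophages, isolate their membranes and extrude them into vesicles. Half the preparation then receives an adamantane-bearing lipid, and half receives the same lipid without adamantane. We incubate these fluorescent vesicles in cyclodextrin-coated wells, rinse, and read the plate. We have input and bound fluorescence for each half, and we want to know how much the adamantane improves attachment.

Most of you would start by subtracting control binding from tagged binding. Before we do, ask whether the tag could have changed the biology of our material.

It can when living macrophages are exposed to it. Feed RAW 264.7 cells Ac4ManNAda for two days and they become activated, with more CD11b, CD86 and F-actin, although they have never seen cyclodextrin. In that setting you need tag-only and sugar-only controls, because extra attachment has two possible sources.

Now look at our order of operations. The membranes came from untreated cells, and adamantane arrived after those cells had been broken up. Both halves inherited the same proteins, and no living cell takes part in the assay. Activation cannot explain a difference between them.

So your first instinct is right. Correct the readings for the blank, divide bound fluorescence by input fluorescence, and subtract the control fraction from the tagged fraction. Repeat with independent membrane preparations to get an error bar, and report that difference as the improvement in attachment.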